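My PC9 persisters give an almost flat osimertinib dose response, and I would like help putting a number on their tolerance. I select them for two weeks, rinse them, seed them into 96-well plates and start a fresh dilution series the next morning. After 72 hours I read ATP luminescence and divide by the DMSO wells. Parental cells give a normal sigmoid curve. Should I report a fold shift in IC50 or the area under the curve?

Both numbers depend on EGFR being active in your DMSO wells, so establish that first. Osimertinib binds covalently, and rinsing does not free the receptor it has already bound. If the controls are still inhibited, extra drug changes little and tolerance looks larger than it is. Growth-rate correction relies on those same wells.

1. Repeat your exact handling and collect lysates on days 0, 1, 3, 7 and 15, as well as at dosing and readout.
2. Measure r, the ratio of phosphorylated to total EGFR, including parental cells and persisters left on drug. Recovery is (r_washout − r_on-drug)/(r_parental − r_on-drug). Avoid using ERK or AKT as proxies, since other receptors feed them.
3. Run curves on parental cells, on-drug persisters, freshly rinsed persisters and persisters whose EGFR has just recovered. Waiting beyond that point risks losing the tolerance itself.
4. Show change from time-zero cell counts beside the DMSO-normalised values.

I cannot predict the recovery time or the size of any bias in your line. Without the blot, describe this as a rechallenge one day after washout, with EGFR possibly still suppressed.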